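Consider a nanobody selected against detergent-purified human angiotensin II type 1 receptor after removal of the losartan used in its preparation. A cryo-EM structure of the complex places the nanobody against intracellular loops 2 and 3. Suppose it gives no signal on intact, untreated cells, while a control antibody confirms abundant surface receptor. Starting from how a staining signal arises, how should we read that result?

Staining requires both access to the epitope and binding strong enough to survive washing. A blank can mean that either is missing. For unmapped clones from such selections, this is a real ambiguity, because an extracellular binder can need an antagonist to hold on.

Here the structure directly locates the epitope in the cytoplasm. An intact membrane keeps the nanobody from reaching it, so access is missing whichever drug occupies the pocket. Testing added ligands is unnecessary for this assignment. Read the blank as the expected result for an intracellular binder.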